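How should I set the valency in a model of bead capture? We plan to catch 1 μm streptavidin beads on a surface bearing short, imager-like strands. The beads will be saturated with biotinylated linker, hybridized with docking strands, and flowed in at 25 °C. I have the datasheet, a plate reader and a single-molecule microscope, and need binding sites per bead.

**Best answer:** Your model needs partners that can actually meet, while datasheets and bulk assays describe amounts of material. Those amounts overstate valency wherever strands are missing or out of reach, possibly through crowding. Using them here would probably predict too much capture and make your bonds seem feeble.

On such beads, DNA-PAINT can find only hundreds of sites against a nominal 3 × 10⁵, though the evidence is limited to one product. Measure yours with free imager at 500 pM for 30 minutes, covering the whole bead with HILO and astigmatic imaging. Count individual binding events, simulate the totals for different site numbers, and invert that relation for each bead. Report the on-rate you assumed, and treat the result as access for free imagers, since tethered strands may reach fewer sites.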